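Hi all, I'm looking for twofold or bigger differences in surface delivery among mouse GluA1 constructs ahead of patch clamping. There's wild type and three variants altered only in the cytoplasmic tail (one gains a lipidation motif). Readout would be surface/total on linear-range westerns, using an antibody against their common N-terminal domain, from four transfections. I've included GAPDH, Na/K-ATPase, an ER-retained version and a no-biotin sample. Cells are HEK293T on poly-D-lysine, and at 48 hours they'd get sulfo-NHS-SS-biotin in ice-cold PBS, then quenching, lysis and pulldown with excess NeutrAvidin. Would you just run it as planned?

The receptors that reach the surface all present the same extracellular lysines, so tail changes should not alter biotinylation, and the shared N-terminal epitope should make detection comparable. Cold labeling limits endocytosis, poly-D-lysine helps keep cells attached, and GAPDH and the ER-retained construct will reveal reagent getting inside. Up to quenching, I am comfortable.

Next the labeled receptor has to leave the membrane and enter the lysate. You haven't specified the buffer, but the usual approach is cold Triton or a similar mild detergent followed by a clearing spin. An added lipid anchor, particularly palmitate, can shift a protein into detergent-resistant material that ends up in the discarded pellet. Because the plasma membrane is much richer in cholesterol and sphingolipids than the ER, that loss could fall mainly on the surface pool of that one variant.

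Would dividing by total rescue it? Only if surface and internal receptors were lost equally. Suppose 40 of 100 receptors are on the surface and 30 of those are pelleted. The cleared lysate then gives 10 out of 70, or 14%, against a true 40%. That is an apparent difference of nearly threefold with no change in delivery. I don't know that this variant will behave that way, but four transfections would faithfully repeat the bias, and Na/K-ATPase would look normal because its solubility does not depend on the GluA1 tail.

Further along, excess NeutrAvidin makes saturation unlikely, the no-biotin sample covers nonspecific binding, and linear-range blots protect the quantification. None of those recovers receptor already thrown away, and preventing the loss is easier than investigating it.

I would run it with one change, applied to every construct. Lyse in buffer containing about 1% SDS, warm gently and shear the DNA, keeping reducing agents out so that the biotin linker survives. Then dilute to about 0.1% SDS with Triton buffer before clearing, and take both the total sample and the pulldown from that same extract.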